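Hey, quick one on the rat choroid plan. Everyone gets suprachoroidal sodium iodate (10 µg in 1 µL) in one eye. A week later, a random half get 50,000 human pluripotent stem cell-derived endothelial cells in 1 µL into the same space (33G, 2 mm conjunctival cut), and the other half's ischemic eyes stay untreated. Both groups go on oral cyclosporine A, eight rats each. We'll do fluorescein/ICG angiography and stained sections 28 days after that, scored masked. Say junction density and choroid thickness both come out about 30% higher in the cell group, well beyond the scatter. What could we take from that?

From the choroid's perspective, both groups receive a puncture, a microlitre of fluid and an oxidative injury. A week later, only the treated group is punctured and stretched again, so wound healing could be credited to the cells. However, the fluid should clear within hours to days, the conjunctival cut lies outside the sclera, and the needle track is only about 0.2 mm wide in an eye roughly 6 mm across. Wound signals peak over days and then subside. A local scar is plausible at day 28, but 30% more branching and thickness across the injured region is unlikely from that stimulus, unless measurements cluster at the entry site.

The human cells, meanwhile, arrive unattached in damaged tissue and encounter macrophages that cyclosporine does little to restrain. Many may die, while survivors release angiogenic factors or join vessels. Inflammation could thicken the choroid, but swelling alone would not add perfused junctions, and an infiltrate large enough to add 30% should be evident in the sections.

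The supported reading is that the cell injection increased choroidal vascularity and thickness relative to no treatment, most likely through the cell preparation, provided that the gain extends beyond the needle track and the sections show vessels rather than infiltrate. A vehicle-injected group would be needed to establish that attribution formally. The result does not show that human cells survived or built the vessels, which requires human-specific staining in perfused vessels.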